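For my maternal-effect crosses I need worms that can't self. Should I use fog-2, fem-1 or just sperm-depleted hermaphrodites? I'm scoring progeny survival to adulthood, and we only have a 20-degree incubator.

Use fog-2(q71). XX animals make no sperm at any temperature and males are fertile, so it works at 20 degrees as a male/female strain. The usual fem-1 allele, hc17, needs 25 degrees for reliable feminization. Sperm-depleted hermaphrodites are old, and their poorer oocytes can add lethality that looks like a maternal effect.

Cross your mutation into fog-2, checking linkage first if your gene is on the right arm of chromosome V. If it is maternal-effect lethal, keep it balanced and pick homozygous daughters of heterozygotes. Then I'd do the following:

- Pick L4 females and hold them overnight without males. Discard any plate with embryos.
- Set up 10 to 15 single females per cross, each with three to five young males on a small spot of OP50.
- After overnight mating, remove the males and move each female to a fresh plate. Start scoring here, since the first embryos come from oocytes that sat stacked in the gonad.
- Transfer mothers every 12 hours or so for two days, counting eggs and any hatchlings immediately.
- Count unhatched eggs 24 hours after removing the mother, and adults at three to four days. Pick off adults as you count so they don't breed, and allow two more days for slow growers.

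Run mutant females against control males, the reciprocal, and a control by control cross, all in the fog-2 background. The reciprocals give equivalent heterozygous offspring for an autosomal gene, so poor survival only from mutant mothers indicates a maternal effect. Treat each mother as a replicate, and repeat on three separate days.

If linkage makes fog-2 awkward, a balanced fem-1 null also works at 20 degrees. I'd use sperm depletion only for a quick pilot, with age-matched controls and marked males.

Half the progeny will be male, and males tend to crawl up the plastic and dry out, so check the walls before scoring them as developmental deaths.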